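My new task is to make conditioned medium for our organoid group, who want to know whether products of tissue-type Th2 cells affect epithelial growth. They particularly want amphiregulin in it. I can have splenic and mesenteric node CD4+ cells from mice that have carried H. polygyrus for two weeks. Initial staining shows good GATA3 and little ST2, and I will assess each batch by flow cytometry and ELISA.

Ordinarily I would drive secretion with anti-CD3/CD28, but here that would cost me the producers. It cuts the share and total of ST2+ cells, and IL-33 cannot make up the difference. These worm-primed cells turn resident-like on just mouse IL-33, 25 ng/mL, and human IL-2, 100 U/mL, so I'll use those for five days and leave IL-4 and anti-IFN-γ in the freezer. Buying TSLP to boost yield makes sense only if I also use IL-25, both at 25 ng/mL. I'll confirm amphiregulin release against IL-2-only supernatant.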